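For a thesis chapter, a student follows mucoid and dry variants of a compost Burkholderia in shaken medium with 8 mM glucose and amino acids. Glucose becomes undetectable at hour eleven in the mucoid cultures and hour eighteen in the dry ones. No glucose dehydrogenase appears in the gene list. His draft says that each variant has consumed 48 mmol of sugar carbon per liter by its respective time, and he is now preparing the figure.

**1. Is the draft's claim justified?**

No, 48 mmol/L is only a ceiling. These bacteria can oxidize glucose to gluconate, leave it in the broth and consume it much later. A gap in the gene list does not rule that out. Glucose may thus vanish while most of its carbon remains outside the cells.

**2. What should his figure show?**

It should show growth alongside glucose, gluconate, any 2-ketogluconate and their sum. He can quantify them by proton NMR with an internal standard, using fresh medium and replicate supernatants taken through stationary phase, especially near hours eleven and eighteen. Carbon consumed is six times the drop in the sum. If 6 mM gluconate alone remained at hour eleven, that would be 6 × (8 − 6) = 12 mmol/L.

**3. Could he measure one variant and apply its correction to both?**

He could not, because even isogenic variants can differ, with gluconate peaking anywhere from around a third to nine-tenths of the starting glucose. That range is thinly supported, and each variant needs its own time course.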